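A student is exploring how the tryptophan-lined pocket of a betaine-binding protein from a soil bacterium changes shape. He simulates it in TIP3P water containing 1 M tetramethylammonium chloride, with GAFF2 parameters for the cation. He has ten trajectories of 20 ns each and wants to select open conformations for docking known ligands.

Probes with aromatic rings can stack in simulations near 1 M even when they carry like charges, which reduces the number free to enter a pocket.

Question 1. Is that a concern in this box?

No, because tetramethylammonium is a small aliphatic ion with no ring to stack. The tryptophans are aromatic, but they belong to the protein, and their attraction to the cation is what he wants to sample.

Question 2. Should he alter the probe model?

He should keep it. A repulsive dummy atom at the ring centre is meant for probes such as protonated isoindoline, once a pilot reveals persistent stacks. Extra repulsion here would have no stacking to correct.

Question 3. How should he choose the conformations?

He can analyse the existing runs normally. After removing equilibration, he should cluster frames by pocket side-chain RMSD, including sparsely populated clusters in his inspection. Volume, cross-pocket distance and appearance identify open candidates. Docking known ligands to within 2 Å of their crystal poses would support his selection.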